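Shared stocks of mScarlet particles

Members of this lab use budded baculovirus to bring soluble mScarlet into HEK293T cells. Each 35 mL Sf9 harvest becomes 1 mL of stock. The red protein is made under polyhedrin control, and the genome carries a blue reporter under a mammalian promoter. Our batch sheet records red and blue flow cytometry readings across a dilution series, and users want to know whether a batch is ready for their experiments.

Red readings come from ready-made protein held between nucleocapsid and envelope, whereas blue readings come from delivered DNA. Filtering a concentrate can drastically weaken the first and scarcely touch the second, so blue alone never qualifies a batch.

1. Remove cells at 4,000 × g for 10 minutes to prevent clogging.
2. Use a 0.45 µm PVDF filter now, because virus filtered while dilute still delivers well.
3. Collect virus at 80,000 × g for 90 minutes, using sterile tubes because nothing later removes microbes.
4. Resuspend in 1 mL of ice-cold sterile PBS, pH 7.4, pipetting softly to spare the envelopes.
5. **Never filter this suspension**, since that risks its cargo. Aliquot aseptically and use within a fortnight at 4 °C.
6. Set up a sterility culture, because contamination remains possible, and replace failed batches.
7. Spin dilutions onto cells at 600 × g for 30 minutes. Record red at its 4–8 hour peak and blue at 24 hours, allowing time for expression.
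8. Release clean batches on their red signal in cells, because users need the protein.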